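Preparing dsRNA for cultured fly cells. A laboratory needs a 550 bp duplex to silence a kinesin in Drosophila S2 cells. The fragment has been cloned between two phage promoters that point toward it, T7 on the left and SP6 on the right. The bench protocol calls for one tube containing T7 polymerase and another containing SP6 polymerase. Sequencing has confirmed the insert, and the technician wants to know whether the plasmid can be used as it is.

Transcribe each strand in its own tube, as the protocol directs, and use the existing plasmid. Inward-facing promoters cost severalfold in yield when both fire on the same template in vitro, probably because the polymerases obstruct each other. That is when outward-facing promoters with separate target copies are worth building. Here each tube holds one enzyme, which recognizes only its own promoter, so all transcription runs in one direction.

For each reaction, linearize the plasmid at the end of the insert farthest from the promoter being used, leaving a blunt end or a 5′ overhang. Purify the DNA, transcribe for about two hours at 37°C, and treat with DNase. Purify and quantify both RNAs, since the enzymes may give different amounts. Mix them in equimolar proportions in annealing buffer, heat briefly to 95°C, and cool slowly.

Only after annealing, trim unpaired RNA with RNase T1 and purify again. Confirm the duplex on a native gel, and calculate micrograms as A260 × 46.5 × dilution factor × volume in mL.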